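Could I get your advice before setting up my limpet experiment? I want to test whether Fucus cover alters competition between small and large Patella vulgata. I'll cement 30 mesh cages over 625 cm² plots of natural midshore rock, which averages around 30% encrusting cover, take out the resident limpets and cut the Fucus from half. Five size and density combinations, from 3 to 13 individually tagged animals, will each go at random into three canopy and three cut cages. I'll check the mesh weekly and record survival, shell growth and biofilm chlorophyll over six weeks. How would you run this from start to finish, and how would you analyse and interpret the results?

Encrusting cover could alter the grazing area in each plot. However, a shift from 30% to 40% cover raises density per unit of bare rock by only about 17%, against a roughly fourfold range in stocking. Limpets also graze over crusts, and random allocation prevents systematic bias. Recording cover as a covariate is sufficient.

The mesh also shades the rock and retains moisture, partly imitating Fucus. Coarse, clean mesh should nevertheless shelter far less than wet fronds lying on the surface, so the canopy contrast should persist.

Installation has side effects too. Fresh cement is alkaline, tag adhesive can injure soft tissue, and prising limpets loose can tear the foot and deprives them of their home scars. The resulting losses could mimic competition, but they should occur mainly in the first days and can be separated by a settling period.

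The design is workable as planned. Choose plots with comparable canopy, randomise cutting, record crust cover, clear the residents and let the cement cure through several tides. Collect limpets while they are moving, measure them, tag the dry shell away from its margin and return them promptly to wet rock. Replace early losses for about a week, then take baseline lengths and chlorophyll. Clean the mesh weekly, remove intruders and maintain densities with marked replacements excluded from the analysis. At six weeks, remeasure shells with fine callipers and sample chlorophyll on uncrusted rock.

Analyse each size class with canopy, limpet combination and their interaction, treating the cage as the unit and survival as binomial. Contrast adding small against adding large neighbours. Poorer growth or survival with crowding indicates competition, and lower chlorophyll supports food as its cause. An interaction shows that Fucus alters competition, although its absence is weak evidence given the small growth increments expected over six weeks.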